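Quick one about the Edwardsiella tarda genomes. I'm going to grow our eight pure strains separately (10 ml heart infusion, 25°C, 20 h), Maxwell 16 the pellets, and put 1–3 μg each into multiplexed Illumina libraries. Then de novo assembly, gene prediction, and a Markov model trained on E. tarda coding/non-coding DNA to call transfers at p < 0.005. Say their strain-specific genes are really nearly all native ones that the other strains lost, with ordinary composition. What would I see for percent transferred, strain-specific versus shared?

I start from what the model measures, which is how unusual a gene's composition is against the E. tarda training sequence. It knows nothing about which strains carry the gene. A native gene doesn't change composition because other strains lost it, so both classes should be flagged at about the same rate unless something else separates them.

Contamination is one error that wouldn't cancel, because foreign contigs in one assembly would land in the strain-specific class and could be called transfers. Among, say, 300 strain-specific genes, it would take roughly 30 flagged contaminant genes to add ten percentage points. But I have pure cultures, dense pellets and micrograms of DNA, so trace reagent or medium DNA should be far too scarce to assemble on that scale. Reads misassigned between these libraries would still be E. tarda. I don't expect a meaningful effect, and stray contigs would usually stand out by their coverage.

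I also wonder whether the calibration suits both classes equally. Shared genes will dominate the training set, and strain-specific predictions tend to be shorter, with noisier scores. That could lift their false-positive rate somewhat if the significance test ignores length. However, megabases of training sequence leave little advantage to any individual gene included in it, and the genes in question have ordinary composition by assumption. I can see a small offset arising, but not a large fraction of them looking foreign.

So I would expect a low and similar percentage called transferred in both classes, nominally about 0.5%, and perhaps a few percent given imperfect model fit and atypical native genes such as those for ribosomal proteins. That is roughly one or two calls per 300 strain-specific genes and about 15 per 3,000 shared genes at the nominal rate. A strong excess among strain-specific genes, reaching tens of percent, would count against your loss-only scenario.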